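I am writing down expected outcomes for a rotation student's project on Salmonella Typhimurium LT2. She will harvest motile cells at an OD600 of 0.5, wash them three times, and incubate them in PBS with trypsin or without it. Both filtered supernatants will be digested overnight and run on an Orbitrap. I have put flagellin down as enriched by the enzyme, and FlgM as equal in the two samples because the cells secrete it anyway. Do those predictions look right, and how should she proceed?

Keep the flagellin prediction, but expect FlgM alongside it in the treated sample, with little or none in the control. Being secreted does not guarantee equal recovery. After washing, a short stay in PBS may leave too little exported protein to detect, whereas adding protease can change what leaves the cells or survives processing. If she expects equality, she will mistake FlgM for a surface protein.

Have her begin with 2 µg/mL trypsin at 37°C for 15 minutes, with the enzyme-free suspension running beside it. Once the cells are gone, each supernatant should get fresh trypsin for about 20 hours. Keep that digestion identical, so that undigested protein is an unlikely excuse for a blank control.

The decisive step comes before she looks at any differences. She should assign each identification to a surface-anchored, secreted or cytoplasmic class from its known biology. FlgM stays in the secreted class however clean the contrast looks. Suitable wording is "FlgM showed protease-dependent recovery."

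She should then tabulate elongation factor Tu and ribosomal proteins for every sample. Strong FlgM where these are low, or no FlgM where they are high, argues against broken cells as its source.

Nobody can yet tell her whether damaged flagella export more, trypsin frees cell-associated FlgM, or peptides simply pass through cell removal and filtration better. If she wants to investigate, three untried options are an intact-protein spike before cell removal for handling losses, an inactivated-trypsin tube for the need for cleavage, and pellet and supernatant immunoblots for release.

Support for this prediction is limited and detection varies by strain, so she should repeat it with separate cultures. She should claim no fold change, new synthesis or absence of secretion from identifications alone. Nor should she read gaps in flagellin coverage as burial, because its most exposed domain can yield no peptides despite containing lysines.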